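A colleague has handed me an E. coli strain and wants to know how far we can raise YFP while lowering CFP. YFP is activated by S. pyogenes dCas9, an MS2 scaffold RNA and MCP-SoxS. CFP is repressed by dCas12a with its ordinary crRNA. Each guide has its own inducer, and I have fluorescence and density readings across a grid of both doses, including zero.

Most people would subtract blanks, normalise to density and pick the best dose pair from the grid. Is there any reason for me to do otherwise?

I would hesitate if a plain sgRNA and an MS2 scaffold RNA were loading into the same dCas9. There the sgRNA appears to take most of the protein and can suppress activation without even having a target. The remedy is to put the MS2 scaffold on both guides, since it still represses downstream of a promoter. Labs report mixed experience of that problem, so it needs checking with a targetless guide in such strains.

Here, though, CFP is repressed by dCas12a. Its crRNA does not load into dCas9, so it cannot displace my activating guide, and I have no reason to change either RNA.

I will calculate fluorescence per unit density, express each colour relative to the uninduced wells and choose the lowest doses that give strong changes with healthy growth. The grid already lets me check whether YFP holds steady as the crRNA is induced.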